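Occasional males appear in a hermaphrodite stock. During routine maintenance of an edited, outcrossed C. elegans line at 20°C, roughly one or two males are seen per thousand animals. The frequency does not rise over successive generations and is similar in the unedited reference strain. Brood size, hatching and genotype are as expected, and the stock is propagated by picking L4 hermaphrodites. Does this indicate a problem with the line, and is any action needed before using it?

This is normal, and the line can be used as it is. One or two males per thousand is the expected spontaneous frequency for C. elegans hermaphrodites selfing at 20°C. They arise when the X chromosome occasionally fails to segregate properly during meiosis, producing an XO animal.

A real segregation defect would give clearly more males than the reference strain, typically several percent or more, often with dead embryos if the autosomes were also affected. Here the frequency is stable and matches the reference, and brood size and hatching are as expected, so there is no reason for further outcrossing or testing.

For everyday use:

- Keep propagating from L4 hermaphrodites. They have not yet mated, so their offspring are self progeny and males will not build up.
- Pick L4s onto fresh plates for brood size or lifespan assays too, since mating changes both.
- If you need males for a cross, put several with two or three young hermaphrodites on a small spot of food. About half the cross progeny will be male, giving you a handy supply carrying the edit.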